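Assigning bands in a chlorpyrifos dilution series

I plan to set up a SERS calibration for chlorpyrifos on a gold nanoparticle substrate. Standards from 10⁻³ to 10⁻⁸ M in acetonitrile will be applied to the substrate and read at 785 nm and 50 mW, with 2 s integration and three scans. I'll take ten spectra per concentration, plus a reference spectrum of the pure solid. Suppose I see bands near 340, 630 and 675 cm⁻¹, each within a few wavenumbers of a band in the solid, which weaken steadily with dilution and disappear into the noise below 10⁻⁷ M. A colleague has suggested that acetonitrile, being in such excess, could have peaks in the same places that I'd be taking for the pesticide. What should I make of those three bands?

The telling detail is that all three bands fade as you dilute the pesticide. Acetonitrile is about 19 M in every standard, so its concentration is effectively unchanged from 10⁻³ to 10⁻⁸ M. A solvent band would stay roughly constant, or vary with drying time, and would have no reason to disappear below 10⁻⁷ M chlorpyrifos.

For your colleague's suggestion to hold, acetonitrile would also need bands in the right places. Its main ones are near 380, 920, 1375, 2250 and 2940 cm⁻¹. The closest, the C–C≡N bend near 380 cm⁻¹, is about 40 cm⁻¹ from your lowest band and is easily resolved from it. It has nothing appreciable at 630 or 675 cm⁻¹. It also evaporates quickly from a small deposit, and any remaining liquid would show itself near 920 and 2250 cm⁻¹. Solvent overlap does not explain what you see.

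Assign the three bands to chlorpyrifos. They match the solid, which contains no solvent, and shifts of a few wavenumbers are normal on adsorption to gold. The 630 and 675 cm⁻¹ features lie in the region expected for its P=S and chlorinated ring vibrations.

Build the calibration from the baseline-corrected area of the strongest clean band, averaging the ten spectra at each concentration, and use the other two to confirm identity. Fit the range over which the response is well behaved, and report 10⁻⁷ M as the lowest concentration at which you detected the bands under these conditions.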